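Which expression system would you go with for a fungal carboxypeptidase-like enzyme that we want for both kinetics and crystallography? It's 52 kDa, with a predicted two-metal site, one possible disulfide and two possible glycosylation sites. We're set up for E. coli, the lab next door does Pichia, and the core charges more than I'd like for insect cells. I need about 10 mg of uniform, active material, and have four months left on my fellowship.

I'd go with Pichia, secreting the enzyme, with help from next door. Assuming your protein has a signal peptide, yeast gives it a good chance of forming the disulfide and folding properly, and 10 mg from a few liters is realistic. If it has none, it is probably cytosolic, those predicted modifications are unlikely to be real, and I'd use E. coli.

Order a codon-optimized gene now, replacing the native signal with the alpha-factor leader. Keep any propeptide, which may be needed for folding and require removal for activity. Add a cleavable His tag at whichever end looks exposed in an AlphaFold model, remembering that a carboxypeptidase may trim a C-terminal tag. Screen 12 to 24 clones in BMMY at 20 to 25 °C, feeding 0.5% methanol daily for three to four days. Assay the supernatants against an empty-vector control, since the host has its own peptidases.

Exchange the medium into pH 7.5 to 8 buffer before nickel purification, or binding may be poor. Trim the glycans with Endo H under native conditions, remove the tag and finish with gel filtration. Nickel columns can leave mixed metals in the site, so dialyze against the likely cofactor, starting with 10 to 50 µM zinc. Check intact mass, metal content by ICP-MS, and activity before and after trimming, then use one batch for both kinetics and crystals. Mutate the glycosylation sites only if heterogeneity persists, since that can reduce secretion.

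Because you're already equipped, run a small parallel E. coli trial with a SUMO or MBP fusion in SHuffle cells at 16 to 18 °C. If it gives active, monodisperse enzyme first, take it and skip the glycan work.

Aim to choose by week six and have purified protein by week ten, leaving about seven weeks for kinetics and crystal trials. Pay for insect cells only if both hosts have failed by week six, and book a provisional slot now.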